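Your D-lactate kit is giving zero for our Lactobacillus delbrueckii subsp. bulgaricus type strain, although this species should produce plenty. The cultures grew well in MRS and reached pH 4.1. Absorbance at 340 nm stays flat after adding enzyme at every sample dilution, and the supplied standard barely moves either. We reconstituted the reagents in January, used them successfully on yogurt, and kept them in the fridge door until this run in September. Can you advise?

Your reagents have most likely expired after eight months in solution. The failed standard points to the assay, and your culture has almost certainly made plenty of D-lactate.

1. The likeliest culprit is the reconstituted NAD or D-lactate dehydrogenase, especially with the temperature swings of a fridge door. The transaminase, if included, can also fade. Replace the kit, or substitute fresh components one at a time, starting with NAD.
2. A setup error is less likely. Check the additions, the buffer pH against the instructions, and that your cuvettes or plate transmit at 340 nm. Fresh 0.1 mM NADH should read about 0.62 over a 1 cm path.

Run just a blank and a fresh standard with the new reagents first. If that fails while NADH reads correctly, send us the lot number and raw absorbances.

Once the standard works, centrifuge the culture and heat the supernatant at 80 °C for 15 minutes to stop enzyme activity. Expect roughly 5 to 15 g/L, so try 1:50, 1:100 and 1:200 dilutions, with uninoculated MRS as a background control. Your existing supernatants will do if they were frozen promptly.

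For future runs, freeze the NAD in single-use aliquots at −20 °C. Store the enzymes as labelled, since ammonium sulfate suspensions should be refrigerated rather than frozen.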